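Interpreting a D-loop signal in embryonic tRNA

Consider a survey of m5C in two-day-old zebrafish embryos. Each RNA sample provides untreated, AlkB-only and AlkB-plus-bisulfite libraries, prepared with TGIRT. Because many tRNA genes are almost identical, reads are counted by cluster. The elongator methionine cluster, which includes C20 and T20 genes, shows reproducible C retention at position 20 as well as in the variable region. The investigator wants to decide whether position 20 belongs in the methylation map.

Leave position 20 out until its signal can be traced to transcripts that encode C. TGIRT often inserts G opposite acp3U, a modified uridine that survives AlkB, so U20 transcripts can yield reads showing C. The error is reproducible and is absent from unmodified spike-ins.

Sort AlkB-only reads by differences elsewhere in the molecule. Never sort by position 20, since miscalled reads would join the wrong group. Estimate f, the C-encoding share, and e, the rate at which U-encoding members read as C. If members are inseparable, look for the signature in clusters encoding only U20. Rates depend on enzyme and conditions, so use your own libraries.

With m as the conversion-resistant fraction of C-encoding transcripts:

C/(C+T) ≈ f·m + (1−f)·e

If f = 0.6 and e = 0.45, retention is 18% without any methylation. Dividing by f to correct for dilution would raise this artefact to 30%.

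Accept m5C only if retention clearly exceeds (1−f)·e or persists in independently assigned C20 reads. Otherwise, report likely misincorporation at a modified uridine. Naming it acp3U remains an inference until confirmed, for example by mass spectrometry.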